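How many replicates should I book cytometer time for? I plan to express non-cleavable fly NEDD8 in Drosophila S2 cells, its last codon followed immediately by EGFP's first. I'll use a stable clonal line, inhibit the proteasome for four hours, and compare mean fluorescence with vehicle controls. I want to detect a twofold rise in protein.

Variable transfection usually drives the replicate count up, but your stable clone removes that source of noise.

Any power calculation also assumes that signal tracks amount, and your fluorophore begins exactly where another domain ends. Such closeness can leave a fluorescent protein mostly unlit, probably through impaired folding or maturation, which hides the effect you hope to detect.

In mammalian cells, direct NEDD8-EGFP is nearly dark and flow misses most inhibitor-induced accumulation. In bacteria it is bright, so I can only suspect trouble in flies. If it occurs, many replicates could agree beautifully that a stabilized protein had barely changed.

Hold the booking and insert an eight-residue spacer, which in mouse cells can recover fluorescence without losing rapid turnover. Pilot it in S2 cells with and without inhibitor, dividing each sample between flow and a quantitative GFP blot. Compare fluorescence gained per unit of protein gained with that of a reliably fluorescent, destabilized GFP. If yours is severalfold lower, try another spacer or switch to blots. If they are comparable, calculate the replicate number from the pilot's fluorescence shift and its day-to-day variation.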